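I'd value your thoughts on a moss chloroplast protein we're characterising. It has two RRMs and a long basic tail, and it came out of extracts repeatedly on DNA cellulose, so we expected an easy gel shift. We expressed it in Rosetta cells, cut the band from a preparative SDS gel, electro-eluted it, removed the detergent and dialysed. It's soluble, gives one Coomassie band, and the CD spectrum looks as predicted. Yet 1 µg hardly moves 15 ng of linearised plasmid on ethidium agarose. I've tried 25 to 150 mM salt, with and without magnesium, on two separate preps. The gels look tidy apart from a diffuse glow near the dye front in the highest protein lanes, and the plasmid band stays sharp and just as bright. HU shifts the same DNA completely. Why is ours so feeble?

My best bet is that the glow is bacterial RNA, which is masking DNA binding. I'd consider these causes in order:

1. The prep contains RNA. It can accompany a protein through SDS-PAGE and electro-elution, unseen by Coomassie, and could occupy the RRMs and basic tail.

2. It needs a single-stranded substrate. Two RRMs suggest a relative of the chloroplast RNPs, which prefer RNA and single-stranded DNA to duplex. DNA cellulose can contain single-stranded DNA and also retains basic proteins by ion exchange. Titrate 10 nM to 3 µM RNase-free protein against about 2 nM labelled RNA of 30 to 40 nucleotides, ideally from a U-rich chloroplast UTR, alongside matching single-stranded and duplex DNA. Use a cold 6% native acrylamide gel in 0.5x TBE, which also reveals binding too sparse to move a plasmid.

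3. The prep contains residual SDS. Micelles can carry ethidium and fluoresce near the front, and bound detergent could mask the basic tail while leaving a plausible CD spectrum. The best fix is native purification, using a tag if available and a 1 M NaCl wash, then heparin and size exclusion.

Test for RNA first. Incubate protein with and without RNase A/T1 for 30 minutes at 37°C, then titrate both against the plasmid. Include plasmid with RNase alone, since RNase A can bind DNA. Also run both samples without plasmid, since co-purified DNA can mimic a shift, beside a lane of dilute SDS. Loss of the glow with a stronger shift points to RNA, while a resistant glow matching the SDS lane suggests detergent. The undiminished plasmid band argues against degradation.

RNase can leave protected RNA or precipitate the protein, so before believing a weak shift, check that the protein stays soluble after spinning and the RNA is gone (by gel, and A260/280 around 0.5 to 0.7 after removing digestion products). If either check fails, try anion exchange or on-column 4 to 8 M urea washes with refolding.

On the same gel, try the treated protein with M13 single-stranded DNA for a quick test of substrate preference. If RNA-free, natively purified protein shifts single strands but still ignores the plasmid, that preference is your result.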